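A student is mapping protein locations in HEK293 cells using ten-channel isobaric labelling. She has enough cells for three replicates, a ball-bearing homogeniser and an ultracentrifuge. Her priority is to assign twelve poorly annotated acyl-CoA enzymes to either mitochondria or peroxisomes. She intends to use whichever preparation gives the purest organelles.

**Is purity the right criterion?**

No. Assignment needs only reproducibly different distributions across fractions. Finely stepped differential centrifugation can distinguish these organelles better than an 8–18% equilibrium iodixanol gradient, which sorts by density. Size is the probable reason, since doubling diameter quadruples sedimentation rate, all else being equal.

**What should she do at the bench?**

She should break the cells gently in detergent-free isotonic sucrose and clear them at 200 × g. Nine progressively harder spins, reaching about 120,000 × g, give nine pellets and a final supernatant. She then measures each replicate in one multiplex, scales every profile to sum to one and compares her enzymes with markers.

**What must she verify before trusting the assignments?**

She needs a pilot showing distinct marker profiles, since the advantage rests on one human line and findings vary between laboratories. Mouse liver peroxisomes, for instance, band well clear of mitochondria, on the dense side, when pelleting precedes a denser iodixanol gradient. Her likeliest trouble lies in separating peroxisomes from endoplasmic reticulum (ER), ER from plasma membrane, and lysosomes from mitochondria.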